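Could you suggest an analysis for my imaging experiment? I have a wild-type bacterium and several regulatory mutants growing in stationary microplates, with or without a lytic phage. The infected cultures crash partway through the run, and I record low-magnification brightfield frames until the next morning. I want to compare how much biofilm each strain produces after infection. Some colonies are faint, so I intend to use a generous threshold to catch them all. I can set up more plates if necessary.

Add a matrix-null strain, infect it like the others, and use its images to decide what must not count. Your larger risk may be overcounting. Matrix-deficient cells can collect into broad aggregates after lysis even when wild type forms none. A generous threshold credits these as biofilm, potentially erasing the defect you are seeking.

First, rerun the plate with that strain, with and without phage, for the entire time course. It must lack essential matrix synthesis genes, possibly several if matrices are redundant. Your regulatory mutants cannot fill this role, and uninfected wells may never develop the aggregates.

Second, generate masks by inverting, normalizing local contrast, applying a Gaussian blur, thresholding at a single fixed value, and median-filtering.

Third, plot connected-object areas over time for the infected null and wild type. This filter has support from only one species and phage, so the plot tells you whether you need it. If the null forms distinctly larger objects, put an area ceiling below them and above mature wild-type colonies. Use it for every well.

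Fourth, add up inverted intensity inside the surviving objects. That is your biomass. Present the rejected aggregates too, as they reflect real biology.

Fifth, try the settings on wells you kept aside. Lock them only if the infected null gives almost nothing, merged wild-type colonies and small mutant colonies remain, and modest changes to the ceiling leave your conclusion intact.

Finally, check the order of strains with a matrix stain or gene reporter. Having chosen a filter that removes mutant objects, you need independent evidence of a defect.

If you see continuous films or overlapping sizes, measure labeled matrix instead. If true communities are very large, also drop local normalization, which suppresses broad structures. Fit a Gaussian mixture to the intensities, subtract the lowest component mean, and then apply a fixed threshold.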